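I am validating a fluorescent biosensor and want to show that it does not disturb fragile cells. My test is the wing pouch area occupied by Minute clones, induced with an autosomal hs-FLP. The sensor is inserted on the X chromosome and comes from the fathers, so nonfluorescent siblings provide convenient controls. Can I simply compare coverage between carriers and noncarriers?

A paternal X goes to daughters, so your carriers are female and your controls are male. Minute coverage is substantially lower in males even with autosomal FLP, although neutral clones show no such gap. A harmless sensor could therefore look protective, and a harmful one could look harmless. Set up a parallel cross with matched, sensor-free fathers, heat-shock both together, and compare daughters with daughters. Separately measure the apoptotic fraction of losers within 8 µm of winners, which shows no detectable sex difference and tests competitive death directly.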